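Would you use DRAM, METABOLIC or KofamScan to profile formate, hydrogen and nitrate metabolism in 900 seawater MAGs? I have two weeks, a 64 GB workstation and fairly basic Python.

I'd use KofamScan, which fits easily in 64 GB and produces simple tables.

1. Predict proteins with Prodigal, keeping MAG names in the headers.
2. Search only the formate, hydrogen and nitrate KOs, listed in a custom .hal file. This should finish within a day. Keep the detailed output to inspect near misses.
3. Classify hydrogenases against HydDB, since KOs poorly distinguish uptake from production.
4. Check NarG versus NxrA, and formate dehydrogenases, using reference trees and neighbouring genes. Selenocysteine can make intact formate dehydrogenases look truncated, so translate through that codon. Align every formate dehydrogenase catalytic subunit hit, whatever its score, with characterised references, and count those with cysteine or selenocysteine at the molybdenum/tungsten-binding position. Complex I NuoG lacks this ligand but can pass similarity searches.

METABOLIC-G is better if you want ready-made pathway summaries with little scripting, but time 20 MAGs first. DRAM suits broader annotation, though its database setup could eat into your fortnight. Whichever you use, read absences against MAG completeness.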